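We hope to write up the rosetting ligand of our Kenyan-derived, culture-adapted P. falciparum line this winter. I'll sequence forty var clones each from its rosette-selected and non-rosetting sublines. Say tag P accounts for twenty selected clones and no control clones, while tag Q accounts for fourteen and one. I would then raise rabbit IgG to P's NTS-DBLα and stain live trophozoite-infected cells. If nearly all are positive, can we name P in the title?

That wouldn't be enough, because Q would be abundant and strongly enriched too. Zero versus one among forty control clones gives you almost no reason to prefer P. An exclusive variant can stain on nearly all mature infected cells even though a variant like Q makes the rosettes. We know this from just one cultured line, and in others the exclusive variant does bind erythrocytes, so let function decide yours.

Make both NTS-DBLα domains and raise IgG to each. Add each protein to uninfected erythrocytes at 100 µg/ml for one hour on ice, detect with its own IgG, and measure by flow cytometry. Include a known binder and a known non-binder.

Next, titrate both antibodies on the rosetting subline from 0.1 to 100 µg/ml for one hour at 37°C, beside irrelevant and non-immune IgG. Blocking antibodies abolish rosettes at 10–100 µg/ml, but don't discard a binding domain just because its antibody fails.

If Q binds and its antibody disrupts rosettes while P fails both tests, put Q in the title, however well P stains. If the reverse holds, name P.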